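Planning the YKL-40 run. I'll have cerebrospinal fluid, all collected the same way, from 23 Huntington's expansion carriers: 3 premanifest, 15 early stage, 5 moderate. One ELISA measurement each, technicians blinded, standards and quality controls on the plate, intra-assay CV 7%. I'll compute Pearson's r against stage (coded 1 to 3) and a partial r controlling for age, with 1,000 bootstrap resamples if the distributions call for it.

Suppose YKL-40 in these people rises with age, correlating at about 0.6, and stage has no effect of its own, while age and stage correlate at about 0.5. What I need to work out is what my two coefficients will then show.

In your scenario, age raises the YKL-40 in the fluid, and stage is linked to it only because later-stage carriers tend to be older. With linear relationships, the correlation inherited through that route is 0.6 × 0.5, or 0.30. Uniform collection gives handling losses little reason to track stage. The ELISA then adds noise, but a 7% CV is small beside the likely spread between people. If that spread is roughly 30%, correlations shrink by only about 3%, and if your 0.6 describes measured values, this is already included.

Next the concentrations meet your stage codes, where 15 people share the middle value and the other eight supply nearly all the contrast. Could an outlier or the three premanifest carriers create a correlation by themselves? They could move it in a particular sample, but reaching significance takes about 0.41 even before age is considered, and chance deviations have no preferred direction. If those three are low because they are young, that is the age effect already counted. Inspect the scatterplot and leave-one-out values, but keep them in. Roughly 4% of ordinary bootstrap samples will omit all three, so treat those intervals as approximate.

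Finally, adjustment removes the part shared with age. A strongly curved age relationship could leave some behind, but modest curvature would leave little compared with your sampling error. The partial correlation's numerator is 0.30 − (0.6 × 0.5), which is zero.

Expect a raw r of about 0.3 and a partial r near zero. With 23 people, each will wander by roughly 0.2 as one standard error. The raw value will reach significance only about a quarter to a third of the time, and the partial will usually lie within about ±0.4, reaching significance about 5% of the time. That pattern fits confounding by age, although in real data it would not exclude a moderate stage effect.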